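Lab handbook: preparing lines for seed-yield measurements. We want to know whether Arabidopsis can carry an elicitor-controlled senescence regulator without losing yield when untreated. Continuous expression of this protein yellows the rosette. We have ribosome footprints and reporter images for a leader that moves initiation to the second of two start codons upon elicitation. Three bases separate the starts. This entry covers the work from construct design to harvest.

1. Build the cassette with both a strengthened first start and a spacer, as well as a frameshift. With the frameshift alone, ribosomes that miss the first start make regulator at rest, so a yield penalty could simply reflect an avoidable leak. Neither addition should be trusted alone.

2. Clone the leader intact, because fragments near the starts may lose switching. Preserve any upstream open reading frame or downstream hairpin it is known to need, and recognize that this recipe may not suit such leaders.

3. Set an adenine-rich consensus, with a purine at −3, directly ahead of the first start. This catches more resting ribosomes and can still allow bypass after elicitation.

4. Put five histidine codons between the starts to reduce the remaining leak. Induction can persist without the gene's own downstream coding region.

5. Add one more base. The gap becomes 3 + 15 + 1 = 19, which is not divisible by three, so the first start becomes an out-of-frame decoy.

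6. Inspect the junction for new starts and for decoy-frame stops ahead of the payload. Either could restore unwanted translation, the latter through reinitiation.

7. Test reporter versions against frameshift-only, context-only and spacer-only designs, with mock treatment, elicitor and in-frame positive controls. The approach has mostly qualitative support from one leader, so 15 nucleotides is only a starting value. Adjust the spacer by threes and tune the context if leak persists or induction is weak.

8. Verify stable lines by immunoblot and RT-qPCR. Microscopy can miss low background, and a translational switch should raise protein without raising mRNA. Do not reject a cassette on agroinfiltration alone, since Agrobacterium may itself trigger immunity.

9. Grow several independent, verified lines beside empty-vector plants, score yellowing and weigh seed per plant. Include only lines that still induce, because a silenced line would also yield normally.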